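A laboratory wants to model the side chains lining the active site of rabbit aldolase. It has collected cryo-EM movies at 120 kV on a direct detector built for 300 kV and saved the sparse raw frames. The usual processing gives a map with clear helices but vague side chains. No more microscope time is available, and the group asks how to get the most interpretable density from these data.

**1. Which early processing choice could be blurring the side chains?**

Counting usually places each electron at its event's intensity-weighted centroid. At 120 kV, roughly a quarter of events may cover five or more pixels. In these, faint outlying charge, probably from backscattering, drags the centroid away from the entry point. The brightest pixel is a clearly better position.

**2. How should the frames be recounted?**

Threshold the gain-corrected frames and group connected pixels. Keep sub-pixel centroids for events under five pixels. For every other event, add 1/N to each of its N pixels. This beats even the brightest pixel, because poorly located electrons then contribute less high-frequency noise. Repeat processing from motion correction, since improved alignment can supply much of the benefit.

**3. How can the group tell whether it helped?**

With particles and alignments fixed, convert each version's half-map Fourier shell correlation to SNR = 2FSC/(1 − FSC), and plot new over old. The ratio should rise above one towards Nyquist. Expect a few tenths of an ångström at most. The rule rests on one detector model, so test neighbouring cutoffs too.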